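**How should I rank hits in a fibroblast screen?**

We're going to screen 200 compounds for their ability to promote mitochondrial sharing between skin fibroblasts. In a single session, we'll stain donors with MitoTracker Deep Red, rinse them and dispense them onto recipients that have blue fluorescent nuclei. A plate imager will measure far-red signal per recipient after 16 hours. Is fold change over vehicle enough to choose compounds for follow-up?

**Best answer:** Dye can pass from freshly labeled donors without any mitochondria moving, so that ranking could reward leakage. Pilot the timing first. Rest washed donors for 1 or 24 hours, let them condition fresh medium for 16 hours, filter it and add it to recipients. Image against unstained-donor medium. If only the short rest gives staining, label a day ahead and rest donors dye-free for 24 hours. If the long rest does too, try less dye. If neither does, one session may do. Then rank by fold change and verify hits with a mitochondrially targeted fluorescent protein.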